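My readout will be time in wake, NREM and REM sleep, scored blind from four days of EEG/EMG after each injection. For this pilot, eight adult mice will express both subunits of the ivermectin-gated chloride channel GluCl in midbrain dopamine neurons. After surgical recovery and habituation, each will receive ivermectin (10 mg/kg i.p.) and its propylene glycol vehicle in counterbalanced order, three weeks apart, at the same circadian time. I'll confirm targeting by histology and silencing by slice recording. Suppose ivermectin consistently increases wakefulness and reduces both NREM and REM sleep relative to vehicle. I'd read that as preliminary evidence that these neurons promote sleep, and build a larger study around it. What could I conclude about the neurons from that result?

Your crossover would show that ivermectin changes sleep in these mice, so the question is what else could lie between the injection and that change. Circadian time and solvent are matched, and scoring is blind. Carryover deserves a thought because ivermectin is lipophilic and its silencing lasts days. However, even a three-day half-life leaves under 1% after three weeks, and you have counterbalanced the order.

Then there is where the drug acts. A dose of 10 mg/kg is about 11 µmol/kg, or roughly 10 µM if spread evenly through the body. P-glycoprotein keeps brain levels much lower, but even 1% of that is 100 nM, and your method depends on an active amount getting in. Ivermectin also modulates native GABA-A, glycine, nicotinic and P2X4 receptors, some at submicromolar concentrations. Free concentrations are uncertain, so there is no clear safety margin, and peripheral tissues see far more drug. Either a central action or bodily discomfort could disturb sleep.

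You might expect such effects to be sedating, but that is not assured over four days, and an uncomfortable mouse could lose both NREM and REM sleep. Histology and slice recording would establish that the channel is correctly placed and can silence the cells, without showing that silencing caused the wakefulness. Because every mouse expresses GluCl, silencing and ivermectin exposure always occur together, and a drug effect could be just as consistent across all eight.

As designed, then, the result would be compatible with these neurons promoting sleep, but you could not attribute it to them. Before building the larger study, add a similarly sized group with the same surgery and a control construct lacking functional GluCl, and run the identical crossover. If the ivermectin-minus-vehicle increase in wakefulness is clearly greater in the GluCl mice, you will have your preliminary evidence that these neurons promote sleep.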